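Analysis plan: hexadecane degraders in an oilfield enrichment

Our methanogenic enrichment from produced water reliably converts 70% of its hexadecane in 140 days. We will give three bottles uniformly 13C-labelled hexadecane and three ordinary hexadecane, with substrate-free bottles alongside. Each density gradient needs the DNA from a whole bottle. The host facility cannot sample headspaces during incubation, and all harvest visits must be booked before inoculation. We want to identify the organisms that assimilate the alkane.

Harvests will be staggered, with the labelled bottles spread later and more widely than the controls.

Taking everything on day 140 would assume that both substrates are consumed on the same schedule. Although ordinary carbon isotope effects are only a few percent, methanogenic cultures can start on fully labelled hexadecane many weeks late. Our records cover only ordinary hexadecane and cannot exclude this. A single date could leave us with too little heavy DNA and with communities at different growth stages.

1. We set T, the usual time to target conversion, at 140 days and reserve incubator space for 2T, or 280 days.
2. We will harvest one unlabelled bottle at each of 0.9T, T and 1.15T, which are days 126, 140 and 161.
3. We will harvest one labelled bottle at each of 1.05T, 1.4T and 1.7T, which are days 147, 196 and 238. The earliest covers the possibility of no delay. We accept losing same-day replication to improve the chance of a usable pair.
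4. Before extraction, we will measure each bottle's methane. Conversion equals moles of methane, less the substrate-free value, divided by 12.25 times the moles of hexadecane supplied.
5. We will pair labelled and unlabelled bottles by conversion, regardless of age, favouring the pair nearest 70%.
6. A candidate degrader must be enriched in the heavy fractions relative to its matched control. Bottles already at the plateau will carry less weight, because cross-feeding spreads the label.

Evidence for the delay is limited and its cause is unknown. The multipliers are therefore planning judgements, which our own labelled timings will replace in later rounds.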